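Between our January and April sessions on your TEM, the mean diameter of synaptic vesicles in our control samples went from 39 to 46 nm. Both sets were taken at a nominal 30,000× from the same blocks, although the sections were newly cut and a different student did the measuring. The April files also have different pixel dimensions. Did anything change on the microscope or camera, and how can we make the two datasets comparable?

The different pixel dimensions suggest a change in camera, binning or export settings, although I can't confirm which without checking the service log and original files. My first suspect for your 18% increase is an incorrect pixel size, since a nominal 30,000× does not fix the scale of the image. A simple binning error would usually give a factor of two, so a different camera, recalibration or resizing fits better. A close second is the measuring convention, because using the outer edge of the membrane instead of its middle or inner edge could account for much or all of 7 nm.

The quickest way to separate these is to have one person measure about 100 vesicles from each session, blinded, using the original files and the scales previously applied. If the gap disappears, it came from measuring or vesicle selection. If it persists, compare the nanometers per pixel in the metadata with the values used in the analysis. In ImageJ, check whether January's scale was reused through a macro or the Global option.

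Next, reimage a January grid and an April grid in one session, at eucentric height, along with a grating replica (463 nm spacing for 2,160 lines/mm). Distances between landmarks visible in both old and new images will let you recover each session's pixel size, allowing for some beam shrinkage. If the grids still differ when imaged together, look at section thickness and knife compression, which shortens profiles along the cutting direction.

To combine the data, apply each session's verified pixel size and remeasure with one rule, such as averaging the long and short outer diameters of clearly outlined vesicles. Don't simply multiply by 39/46, since that assumes the answer. If the sections differ or the scale can't be recovered, recut and image everything together.

Please send us one raw file from each session, with the dates, so we can compare them with the service and calibration records.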